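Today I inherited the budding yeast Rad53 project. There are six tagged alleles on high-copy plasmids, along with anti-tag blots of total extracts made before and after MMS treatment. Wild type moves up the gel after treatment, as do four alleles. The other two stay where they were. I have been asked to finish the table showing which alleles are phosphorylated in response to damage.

The usual move would be to mark the unshifted alleles negative, but that confuses an invisible fraction with an absent one. With so much Rad53 expressed, a few modified molecules could escape notice. My wild-type lane cannot tell me whether I would see a much weaker response.

So I need both enrichment and a phospho-specific antibody validated for a damage-induced Rad53 site. I'll grow the two alleles, wild type, a mutant lacking that site and empty vector, each with and without MMS. I'll lyse cold with phosphatase and protease inhibitors, immunoprecipitate the tag from about 10 mg of protein, and split each eluate between a phospho-specific blot and a tag blot.

I'll count any repeatable induced band as positive. For "not detectable at this site," I need an empty lane with recovery like wild type, a wild-type response and clean negative controls. Otherwise, the allele stays unresolved.

I'm borrowing this from fission yeast Chk1, where the evidence is limited, so I'll check my detection limit by diluting treated wild-type material.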